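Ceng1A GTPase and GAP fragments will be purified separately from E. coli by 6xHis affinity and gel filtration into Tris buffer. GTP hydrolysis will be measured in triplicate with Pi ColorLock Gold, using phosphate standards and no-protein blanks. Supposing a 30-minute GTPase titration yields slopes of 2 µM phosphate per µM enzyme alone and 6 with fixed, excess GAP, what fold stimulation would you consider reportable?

Let's write the signal as a line: phosphate equals an intercept plus a slope times the GTPase concentration. We might worry that the GAP preparation brings free phosphate or a bacterial phosphatase, which a no-protein blank would miss. But GAP is fixed across the titration, so its own contribution raises the intercept. To explain the steeper slope, that contribution would have to grow as we add GTPase. A contaminant acting on the released GDP could do that in principle, but it would have to be very active and selective amid excess GTP, which is unlikely after two purification steps.

We should also consider whether background activity could exhaust the GTP or saturate the colour reagent. Either would bend or flatten the titration, so linear data within the phosphate standards argue against a meaningful effect.

We can therefore divide the slopes, 6 by 2, and report about threefold stimulation under these conditions, provided each line is fitted with its own intercept. Over 30 minutes, that corresponds to average rates of roughly 0.067 and 0.20 phosphate per enzyme per minute.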